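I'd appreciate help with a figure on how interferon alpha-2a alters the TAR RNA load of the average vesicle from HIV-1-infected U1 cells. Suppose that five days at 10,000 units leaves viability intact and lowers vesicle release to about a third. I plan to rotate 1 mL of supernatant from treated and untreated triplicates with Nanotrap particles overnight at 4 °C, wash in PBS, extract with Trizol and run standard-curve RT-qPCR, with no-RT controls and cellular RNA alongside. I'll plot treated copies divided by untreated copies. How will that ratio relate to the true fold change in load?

Your input is a fixed 1 mL of supernatant, so the qPCR reports vesicle number multiplied by TAR copies per vesicle. That would be harmless if both cultures released similar numbers of vesicles, but the treated sample contains only about a third as many. Intact viability, no-RT controls and cellular RNA do not correct for this.

Assuming Nanotrap captures a similar fraction from both samples, your ratio will be about one third of the true fold change in load. Unchanged packaging would plot at roughly 0.33 and look like strong suppression. A true doubling would plot at about 0.67, pointing the wrong way, and a ratio of 1 would mean that load had tripled.

Count vesicles in an aliquot of each supernatant, for example by nanoparticle tracking, and divide each replicate's copies by its own count before taking the ratio. Check the unbound fraction to confirm comparable capture. You can keep the uncorrected ratio as a second panel, labelled as captured TAR RNA per mL.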